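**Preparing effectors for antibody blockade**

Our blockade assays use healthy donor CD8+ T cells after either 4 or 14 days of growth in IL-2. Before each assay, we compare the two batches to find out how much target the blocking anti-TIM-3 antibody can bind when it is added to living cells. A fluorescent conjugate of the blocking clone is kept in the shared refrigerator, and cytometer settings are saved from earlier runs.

1. Use ordinary surface staining. Internal TIM-3 in late effectors can make surface and total trends disagree, but this check concerns only antibody-accessible protein, so no total measurement is needed.
2. Stain intact cells for viability and CD8, and with saturating conjugate for 30 minutes on ice, because cold limits internalization.
3. Wash, acquire with matched settings, and subtract fluorescence-minus-one medians so that background differences do not distort the comparison.
4. Report each donor's late/early ratio as accessible TIM-3, since that is the pool the blocking antibody encounters.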